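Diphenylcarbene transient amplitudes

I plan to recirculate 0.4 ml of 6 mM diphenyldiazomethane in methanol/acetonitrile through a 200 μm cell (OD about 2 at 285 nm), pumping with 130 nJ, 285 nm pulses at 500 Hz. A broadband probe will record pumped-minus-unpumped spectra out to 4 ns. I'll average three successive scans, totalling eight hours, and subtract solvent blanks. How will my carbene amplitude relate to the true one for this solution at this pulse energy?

Suppose the amplitude came out wrong despite clean blanks. Solvent subtraction removes cell and solvent signals, and pumped-minus-unpumped detection removes static absorption, but neither shows whether the precursor is still there. Each carbene costs one diazo molecule irreversibly, so we should compare the photon dose with your supply.

You have 2.4 µmol of precursor. A 130 nJ pulse at 285 nm carries about 1.9 × 10¹¹ photons, so eight hours at 500 Hz delivers about 4.5 µmol, initially 99% absorbed. That is nearly two photons per molecule. Recirculation refreshes the illuminated spot but cannot replenish the reservoir. Keeping consumption below 10% would require a decomposition quantum yield below about 0.05, whereas ultraviolet nitrogen loss from this compound is efficient, plausibly around 0.5 to 0.8.

Your high optical density cushions the effect. With half the precursor gone, the sample still absorbs 90% of the pump, and the main product, benzhydryl methyl ether, competes only weakly at 285 nm. The early data can therefore look stable during substantial depletion. Allowing for this, a yield of 0.5 consumes roughly 80% of the precursor and leaves about 60% of the initial signal at the end. A yield of 0.8 nearly exhausts it and leaves about 10%. Absorbing by-products such as benzophenone or the azine could take further pump light and add their own transients.

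Your averaged amplitude will therefore probably be too low, by roughly 10–35%, with the third scan much weaker than the first. If you step through delays in order, the decline will also masquerade as extra carbene decay. Use about 10 ml or more to keep consumption to several percent, or replace the solution frequently. Save the scans separately, revisit a fixed reference delay, and compare the diazo absorbance before and after. With only 0.4 ml, the early part of the first scan is your best estimate of the true amplitude.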